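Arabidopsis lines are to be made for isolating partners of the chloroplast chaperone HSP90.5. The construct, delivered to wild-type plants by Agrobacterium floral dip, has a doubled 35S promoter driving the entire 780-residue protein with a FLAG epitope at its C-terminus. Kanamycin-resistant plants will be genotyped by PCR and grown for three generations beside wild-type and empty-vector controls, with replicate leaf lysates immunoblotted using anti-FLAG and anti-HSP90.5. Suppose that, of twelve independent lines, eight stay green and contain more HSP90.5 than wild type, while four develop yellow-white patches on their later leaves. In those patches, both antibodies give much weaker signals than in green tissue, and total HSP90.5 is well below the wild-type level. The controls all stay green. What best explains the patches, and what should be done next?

The patches are best explained by cosuppression, in which the strongly expressed transgene triggers RNA silencing of both itself and the native HSP90.5 gene. Chloroplasts then develop poorly for lack of the chaperone.

The key evidence is that total HSP90.5 falls below the wild-type level. Losing transgene expression alone would only return it to normal. Patchy, late onset in some lines is also typical of silencing with a doubled 35S promoter.

Could the FLAG tag instead make a harmful, defective protein? Targeting depends on the N-terminal transit peptide, so import should be unaffected. Dimerization does involve the C-terminal domain, but an interfering protein should do most damage where it is abundant. Here, tissue rich in tagged protein is green and the pale tissue has little, so the tag does not explain the patches.

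Next, confirm silencing by measuring native and transgene transcripts separately in pale and green tissue, and look for HSP90.5 small RNAs. Use green lines with stable expression for the FLAG pull-downs, with empty-vector plants as the background control.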